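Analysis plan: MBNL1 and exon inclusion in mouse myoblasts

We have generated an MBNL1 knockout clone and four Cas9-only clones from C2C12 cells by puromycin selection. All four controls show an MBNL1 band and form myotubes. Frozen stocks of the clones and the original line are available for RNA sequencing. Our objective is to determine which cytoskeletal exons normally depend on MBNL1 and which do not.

Before sequencing, we will quantify MBNL1 in each control against serially diluted parental lysate on one blot, normalized for loading. Controls near parental abundance will be sequenced alongside the knockout and parental cells.

This check comes first because a selected clone can remain functional on greatly reduced protein, exposing only the most sensitive exons. How often that happens is unknown, and replication cannot detect it.

If no control qualifies, unchanged exons will be reported as "not detectably different between clones, with regulation at normal MBNL1 levels still possible."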